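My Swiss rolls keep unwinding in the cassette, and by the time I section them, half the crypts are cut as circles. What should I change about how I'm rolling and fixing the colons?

Pin the roll and fix it before it goes into the cassette. Both problems probably come from the tissue moving while it's still soft, because loose turns tilt and give you crypts in cross section.

Flush with cold PBS, trim the mesentery, open the colon lengthwise and flatten it mucosa up on a wet surface. Roll from the distal end around a toothpick, mucosa inward, keeping it snug without stretching and the edges level. Push a 27G needle or minutien pin across all the layers as you ease it off. Fix for 24 hours in about 20 volumes of 10% neutral buffered formalin, then transfer to 70% ethanol.

Process it pinned in a deep cassette so that the lid doesn't squash it. Remove the pin at embedding and press the spiral face flat against the mould. Trim a few hundred microns in before collecting sections, since the curled edge gives the most circles, and check an unstained section as you go. Circles mainly on one side suggest a tilted roll, which you can melt and re-embed.

If the tissue is too springy to roll evenly, flush it first with 50% ethanol and 5% acetic acid to stiffen it, checking that your antibodies tolerate this. Rolls that still loosen can be set in 2% agar after fixation.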